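Thousands of nonexistent genetic variants can appear in a family of cassava plants when software is too eager to see two alleles at one position. Probably because it disregards the reliability of each base, it slips occasionally across a vast number of identical sites.

Malaria geneticists meet similar arithmetic. Attempts to disable a gene sometimes fail for technical reasons, so in a largely dispensable gene family, most apparently indispensable members may be nothing of the kind. In both fields, the unremarkable majority supplies the false discoveries.

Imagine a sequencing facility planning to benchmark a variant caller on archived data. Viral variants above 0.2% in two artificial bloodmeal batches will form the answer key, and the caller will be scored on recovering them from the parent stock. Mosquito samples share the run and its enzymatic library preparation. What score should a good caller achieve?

The key admits every small mismatch as truth, and a genome offers thousands of places for a false one. Like the invented plant variants or wrongly indispensable genes, these would pad the list. A good caller would score poorly for missing things the stock never contained.

Bloodmeals pose a particular risk. Some batches carry many rare apparent changes from G to U, probably through oxidation in blood, and avoiding acoustic shearing offers no protection. The facility should first compare all twelve possible base substitutions, at equal depth, across meals, mosquitoes and stock. Any meal with its own G>U surplus should be dropped, and the key built from an unaffected batch.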